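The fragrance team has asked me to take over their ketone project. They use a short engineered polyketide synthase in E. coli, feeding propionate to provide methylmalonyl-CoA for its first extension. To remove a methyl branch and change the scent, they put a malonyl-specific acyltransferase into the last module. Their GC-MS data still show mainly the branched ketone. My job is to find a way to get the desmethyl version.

I should add the malonate importer MatC and ligase MatB, then feed 20 mM neutralized malonate with the usual propionate, before replacing that domain. These cells keep malonyl-CoA so low that methylmalonyl-CoA can win despite the enzyme's preference. Improving supply can shift the ratio over a hundredfold, although I have no evidence yet for this synthase. I will compare both hosts with and without malonate, looking for more desmethyl ketone in absolute terms. If the ratio hardly changes, I will confirm that malonyl-CoA rose before faulting the enzyme.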